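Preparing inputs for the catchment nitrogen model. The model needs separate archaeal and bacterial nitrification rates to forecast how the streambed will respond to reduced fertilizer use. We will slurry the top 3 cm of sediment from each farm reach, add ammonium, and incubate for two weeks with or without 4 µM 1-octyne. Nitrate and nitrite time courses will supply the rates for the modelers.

1. Quantify bacterial amoA by qPCR at the start and end in both treatments. In these slurries, ammonia-oxidizing bacteria keep growing under octyne, even when it is replenished, so calling the remaining nitrate archaeal inflates the model's archaeal term.
2. If bacteria multiply in neither treatment, incubate longer, because the comparison is uninformative.
3. If they multiply only without octyne, subtract as usual, noting that comammox is unresolved.
4. If they multiply and nitrate forms under octyne, inhibition is incomplete. Send the modelers total and "octyne-resistant nitrification" rates, and withhold the archaeal–bacterial split.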